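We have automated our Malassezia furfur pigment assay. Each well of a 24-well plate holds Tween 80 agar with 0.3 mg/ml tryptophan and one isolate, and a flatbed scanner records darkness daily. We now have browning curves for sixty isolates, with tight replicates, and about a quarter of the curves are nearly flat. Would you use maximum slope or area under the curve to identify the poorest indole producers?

Either statistic would inherit a bias from what is in the wells. On Tween 80 agar at this dose, an able producer can give a flat curve, since strains need suitable carbon and inorganic sulfur supplies as well as tryptophan to colour fully. A scanner records that misleading paleness very reproducibly.

Keep the instrument and refill the plates with peptone-free mDixon. Mix 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Assign each isolate wells at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, and include uninoculated wells because this base is tinted. Scan whole wells at 30 °C through day 8, subtract each isolate's zero-dose signal, and rank at an unsaturated dose and time.

Rerun flat isolates for about ten days on glucose, salts and lipid agar containing sulfate. A rising curve there means the earlier result depended on the medium. For those flat on both, verify comparable growth, measure pigment per unit growth in broth and confirm by LC-MS.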